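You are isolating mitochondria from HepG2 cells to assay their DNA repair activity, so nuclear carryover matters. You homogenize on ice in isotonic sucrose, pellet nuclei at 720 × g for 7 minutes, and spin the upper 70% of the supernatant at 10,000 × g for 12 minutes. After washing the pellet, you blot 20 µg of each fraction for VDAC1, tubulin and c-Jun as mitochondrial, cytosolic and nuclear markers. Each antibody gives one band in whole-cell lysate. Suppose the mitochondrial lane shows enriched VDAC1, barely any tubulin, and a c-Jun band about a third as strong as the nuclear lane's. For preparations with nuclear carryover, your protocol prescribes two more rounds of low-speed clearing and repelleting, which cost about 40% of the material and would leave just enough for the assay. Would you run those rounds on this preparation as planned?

A band a third as strong as the nuclear lane's, at equal protein loading, is a surprisingly large signal. Taken literally, it says that something like a third of my mitochondrial protein is material of the kind found in the nuclear pellet. Blots are only roughly quantitative, but intact nuclei sediment readily at 720 × g, and I left the bottom 30% of the supernatant behind. That much carryover would be hard to achieve.

Cytosol is an unlikely source, since there is barely any tubulin. The single band in lysate makes antibody cross-reaction less likely too. Enriched VDAC1 confirms that I collected mitochondria, although it says nothing about what came with them. So the band is probably real c-Jun, associated with something that pellets at 10,000 × g.

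Does that something have to be nuclear? c-Jun is a regulated transcription factor that exchanges on and off chromatin, with no permanent attachment to the nucleus. Some could associate with mitochondria in living cells, or escape during homogenization and bind membranes. Leakage would also weaken the nuclear lane and inflate my ratio. In either case, c-Jun would follow the mitochondria through both extra rounds, and I would lose 40% of my material only to see much the same band, with nothing spare for a repeat assay.

Fragments of broken nuclei remain possible, and they matter because nuclear repair enzymes could supply the activity I mean to attribute to mitochondria. But fragments should bring histones or lamina with them, which gives me a way to distinguish the explanations using the membrane I already have. Small fragments might also resist further slow spins, so even real contamination would not guarantee that the prescribed remedy works.

I would not run the rounds on this evidence. I will keep the preparation on ice and reprobe the same day for histone H3 and lamin B1. I lean towards finding little of either, in which case I will proceed to the assay. Only a substantial signal would justify sacrificing material to further purification.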